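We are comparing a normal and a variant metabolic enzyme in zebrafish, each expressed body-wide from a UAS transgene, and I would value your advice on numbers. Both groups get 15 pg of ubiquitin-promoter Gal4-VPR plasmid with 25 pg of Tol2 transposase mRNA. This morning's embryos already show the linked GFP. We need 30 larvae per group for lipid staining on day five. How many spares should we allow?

Early fluorescence does not predict survival. Gal4-VPR and QF-VPR light up reporters similarly, but under your conditions Gal4-VPR kills practically all embryos by day five, while most tolerate QF-VPR. The difference apparently lies in the DNA-binding domain, and spares cannot make up for it.

Move both groups to QF-VPR and QUAS. Find your own dose by testing 1, 3, 7.5 and 15 pg with transposase, counting healthy green larvae on day five. For each group, inject 30 divided by that fraction, with some extra.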